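How can you measure a tumour that is hardly there? Put calipers on a mouse's cheek. Small tumours sit inside muscle, and the jaws span both, so you get a respectable volume from mostly normal tissue. Blinding the measurer won't cure that. You need imaging that distinguishes the growth from the normal cheek.

What travels beyond mice is this: a measurement that takes in the host along with the target makes a small target look large. Now try a materials problem.

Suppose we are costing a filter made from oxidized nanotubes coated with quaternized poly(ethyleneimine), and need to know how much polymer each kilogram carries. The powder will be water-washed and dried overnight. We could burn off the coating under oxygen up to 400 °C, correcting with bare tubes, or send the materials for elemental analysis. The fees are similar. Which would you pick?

Notice that the first option weighs host and target together, and trusts the host to stay unchanged. If it doesn't, its contribution gets booked to the target.

The coating is our tumour, the tubes are our muscle, and the balance is our calipers. You might hope that the bare tubes would serve as a healthy cheek for comparison. But coating appears to change them: they probably burn with the polymer, though alone they survive to around 500 °C. You could budget for two or three times the polymer actually present.

So pick elemental analysis, and follow nitrogen. Send three dry samples: the washed product, the starting tubes and the very derivative you applied, counterion included. Subtract the tubes' nitrogen percentage from the product's, making sure that the gap comfortably beats replicate scatter. Divide by the polymer's nitrogen percentage minus the tubes'. That gives kilograms of polymer per kilogram of powder.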